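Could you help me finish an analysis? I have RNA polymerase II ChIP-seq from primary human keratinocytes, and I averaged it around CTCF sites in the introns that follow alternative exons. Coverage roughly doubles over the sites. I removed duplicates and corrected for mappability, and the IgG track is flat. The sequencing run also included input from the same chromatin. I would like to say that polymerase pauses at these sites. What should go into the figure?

Your input belongs in the figure, because it may double there too. Input alone can rise two- to threefold at intronic CTCF sites, probably because accessible chromatin is recovered more readily. Your corrections leave that bias intact, and IgG can be too sparse to show it.

Pair each site with an unbound position in the same transcript, equally far from the corresponding splice site. Check that ChIP and input have similar depth, and process them identically. In each bin, sum ChIP and input reads at the CTCF sites (Ct, It) and controls (Cc, Ic), and plot all four profiles. Calculate R = (Ct/It)/(Cc/Ic), then apply Fisher's exact test to [[Ct, It], [Cc, Ic]], calibrating the threshold by shuffling site labels.

If R is near one, report no detectable enrichment beyond input. A higher value does not establish occupancy, especially near active promoters or in highly transcribed genes. Check whether an input dip explains it, then verify occupancy with an independent assay. Before writing "pausing," look for a coincident sense-strand peak in nascent transcription data.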